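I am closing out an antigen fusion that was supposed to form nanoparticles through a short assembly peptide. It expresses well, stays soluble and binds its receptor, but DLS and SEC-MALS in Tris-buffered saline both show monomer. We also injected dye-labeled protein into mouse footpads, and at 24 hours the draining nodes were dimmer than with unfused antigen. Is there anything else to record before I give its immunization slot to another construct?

Your imaging stopped at 24 hours, which is too early to judge retention. A fusion can give less node signal than unfused antigen after one day and more after three. The sizing does not settle matters either, since both instruments examine protein in dilute buffer, and an apparently monomeric fusion can still be considerably more immunogenic. Keep its slot.

If you have a few spare mice, label both proteins comparably and inject them into opposite footpads. Image the popliteal nodes at 24, 48 and 72 hours, or longer, and calculate the ratio of fusion signal to unfused signal within each animal. A ratio that climbs above one is encouraging. There is too little evidence to treat retention as a predictor, however, so a flat ratio would not disqualify a soluble protein with native binding.

Then immunize with the fusion and with unfused antigen of identical domain boundaries, matching dose and adjuvant. Compare neutralization and antibodies to both antigen and peptide. Those results will tell you whether to close the project.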